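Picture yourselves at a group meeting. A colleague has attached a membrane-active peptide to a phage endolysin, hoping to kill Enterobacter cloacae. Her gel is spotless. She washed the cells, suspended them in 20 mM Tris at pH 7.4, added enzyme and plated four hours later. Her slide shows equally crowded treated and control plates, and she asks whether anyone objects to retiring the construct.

What catches an experienced eye is that every plate came from one buffer at one pH. You might think salt-free Tris is as gentle a test as an enzyme could face. Yet a fusion that looks dead there can cut counts a thousandfold or more in HEPES at the very same pH, or in Tris just over half a unit higher. We don't know the mechanism, and the evidence is too slim to crown any buffer the best.

So ask her to draw a square. The rows are Tris and HEPES, both 20 millimolar. The columns are pH 7.4 and 8.0, measured at 37 degrees. Each box gets two tubes of about a million cells per milliliter, one with enzyme and one with the same volume of storage buffer. Now add time, because killing can be slow. She neutralizes and plates at zero, one, three, six and twelve hours.

Divide control count by treated count and take the base-ten logarithm, discarding boxes where controls die. If every box stays flat, she can retire the construct. If one reproducibly kills, it is conditionally active, and must still prove itself in its intended use.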